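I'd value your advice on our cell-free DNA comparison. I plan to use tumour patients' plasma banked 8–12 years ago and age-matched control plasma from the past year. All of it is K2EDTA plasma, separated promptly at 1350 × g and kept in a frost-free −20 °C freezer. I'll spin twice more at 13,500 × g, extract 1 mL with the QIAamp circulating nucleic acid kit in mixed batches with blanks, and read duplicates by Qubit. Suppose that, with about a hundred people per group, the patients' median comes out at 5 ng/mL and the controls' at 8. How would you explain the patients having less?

I first ask what separates these groups besides cancer, and every patient tube has spent roughly a decade longer in the freezer. Sharing a freezer doesn't cancel damage that accumulates with time. At −20 °C plasma retains concentrated unfrozen pockets, and a frost-free unit warms repeatedly. EDTA slows nucleases but doesn't stop all degradation, and shorter or denatured fragments are both recovered less well and detected less well by Qubit.

Could that be enough? Cancer usually leaves cell-free DNA similar or higher. If patients started at 8 ng/mL, losing about 5% a year would bring them to 5, and starting at 16 would require about 11%. Both seem plausible here. Mixed batches and blanks can't reveal that loss.

I also wonder about Qubit's lower limit, since 5 ng in 50 µL is only 0.1 ng/µL. That adds noise, but shouldn't consistently lower one group in mixed batches.

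My likeliest explanation is therefore storage loss, and I wouldn't report that patients have less circulating DNA. Because storage age and diagnosis don't overlap, adjustment can't separate them. I would check fragment sizes and short versus long amplicon qPCR, then compare patients with controls banked in the same years, or collect both afresh and store them at −80 °C.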